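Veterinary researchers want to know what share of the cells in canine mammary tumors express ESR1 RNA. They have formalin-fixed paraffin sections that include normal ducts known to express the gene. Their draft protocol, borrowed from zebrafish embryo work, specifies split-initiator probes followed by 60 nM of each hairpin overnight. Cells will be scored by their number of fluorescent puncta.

Question 1. What could distort the scores?

Overnight HCR at 60 nM can add nonspecific puncta, making negative tumor cells look positive.

Question 2. What change should they try first?

They should use 6 nM of each hairpin, still overnight. This reportedly suppresses spurious signal and keeps cells scorable, whereas shortening the reaction dims genuine puncta in autofluorescent sections.

Question 3. How can they confirm that it suits dog tissue?

Evidence is limited, so they should test 6, 20 and 60 nM alongside no-probe controls and select the lowest level that maintains detection in the normal ducts.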